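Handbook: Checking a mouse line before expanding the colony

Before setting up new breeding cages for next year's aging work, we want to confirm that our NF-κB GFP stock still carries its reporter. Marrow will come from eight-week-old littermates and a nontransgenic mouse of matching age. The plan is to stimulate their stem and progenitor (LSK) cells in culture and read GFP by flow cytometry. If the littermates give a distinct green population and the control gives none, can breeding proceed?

Yes, the ordinary GFP screen answers this question. Percent positive becomes misleading in a different task, comparing basal signaling in hematopoietic stem cells (HSCs) across ages. In one NF-κB GFP line, old mice have a lower percentage of green HSCs despite higher endogenous readouts of the pathway, so that comparison calls for several endogenous measures. Here the animals are all young, the cells are deliberately stimulated, and you only need to show that the reporter is present.

1. Sort LSK cells from each littermate and the nontransgenic control. Keep the animals separate so that each result can be traced to a mouse and its parents.
2. Divide each sample into two aliquots. The pairing lets you see the response against that animal's own unstimulated cells.
3. Give one aliquot 200 ng/ml LPS plus 1 µg/ml Pam3CSK4, and leave the other in medium alone. Culture both for eight hours. These agonists activate NF-κB, which makes a working reporter easy to see.
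4. Acquire all samples with identical cytometer settings and gate on live single cells, because dead cells and clumps can give misleading fluorescence.
5. Set the GFP boundary using the stimulated nontransgenic sample. It shows how much background fluorescence the same treatment produces without a transgene.
6. Apply that boundary to each littermate and look for a clearly separated GFP+ population. Such a population demonstrates the reporter's presence, and its exact size does not have to represent average pathway activity for that conclusion to hold.
7. Enter the result and parentage in the colony record so that breeders can be chosen from the right families. Transcript panels and colony replating are unnecessary for this purpose.

With clear GFP+ cells in the stimulated littermate samples and none in the control, mark the stock as carrying the reporter and set up the cages.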